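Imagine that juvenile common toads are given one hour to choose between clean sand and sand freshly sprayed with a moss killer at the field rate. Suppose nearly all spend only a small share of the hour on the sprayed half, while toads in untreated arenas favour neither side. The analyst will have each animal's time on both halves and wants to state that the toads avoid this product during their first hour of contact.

**1. What matters most in assessing this statement?**

Match the claim to the period observed. The claim concerns the first hour, and the animals already keep off the sprayed half within it. The untreated arenas give no reason to blame side bias, so the ordinary analysis applies.

**2. When would an hour be misleading?**

It misleads when an even split is taken to mean that a product isn't avoided. Juvenile common toads can spend about half of the first hour on freshly sprayed sand that they clearly avoid over 24 hours. A short null result therefore needs a full-day test before any wider verdict. Here there is no null result to misread, and nothing is claimed about later hours.

**3. How should the analyst proceed?**

Calculate 100 × treated time / (treated time + clean time) for every toad, and compare the values with 50% using a Wilcoxon signed-rank test. With occupancy significantly below half, report first-hour avoidance of the moss killer. No longer recording is needed.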